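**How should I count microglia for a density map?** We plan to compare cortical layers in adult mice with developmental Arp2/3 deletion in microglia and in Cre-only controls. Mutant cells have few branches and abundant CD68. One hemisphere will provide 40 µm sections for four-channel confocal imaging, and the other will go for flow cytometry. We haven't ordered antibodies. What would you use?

**Best answer:** You will be inferring that a cell exists from something it expresses, in animals where its expression has changed. Whenever a condition turns down an identifying signal, unlabelled cells look like missing cells. In zebrafish larvae that overproduce UHRF1 in the liver, a routine liver stain fades while the organ remains, probably because its cells lose specialised functions.

The equivalent for you would be counting by CD11b and reporting a depleted cortex where the microglia are merely unstained.

In the one model described, these cells can split into CD11b-high and CD11b-low populations, for unknown reasons, and in sections most may lack detectable CD11b. They can also stay CD45-low, so don't expect their reactive shape to mean brighter CD45.

Order IBA1, PU.1 and CD11b antibodies for the sections. Validate IBA1 against nuclear PU.1 in both genotypes, and count by IBA1 if they agree. Otherwise count PU.1-positive cells within the parenchyma. Score CD11b only afterward, within that population. For flow, start from live CD45-positive singlets, exclude CD3, CD19, Ly6C and Ly6G, and count the CD45-low band across its full CD11b range.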